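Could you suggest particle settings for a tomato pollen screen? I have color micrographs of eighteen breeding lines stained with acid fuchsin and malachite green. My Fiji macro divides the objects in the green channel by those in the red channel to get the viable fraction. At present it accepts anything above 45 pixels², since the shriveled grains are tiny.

Use two minimum areas. Keep red below your smallest shriveled grain, but raise green to just under the smallest viable grain in any line, measured by hand. Viable pollen can bear small stained blobs, probably leaked cytoplasm, that register only in green. A shared low cutoff can count them as grains, consistently flattering the affected lines. Shriveled grains will still enter the total through red. This artifact is known from grapevine and needs checking in tomato, so inspect what the higher cutoff removes and compare each line with a manual count.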